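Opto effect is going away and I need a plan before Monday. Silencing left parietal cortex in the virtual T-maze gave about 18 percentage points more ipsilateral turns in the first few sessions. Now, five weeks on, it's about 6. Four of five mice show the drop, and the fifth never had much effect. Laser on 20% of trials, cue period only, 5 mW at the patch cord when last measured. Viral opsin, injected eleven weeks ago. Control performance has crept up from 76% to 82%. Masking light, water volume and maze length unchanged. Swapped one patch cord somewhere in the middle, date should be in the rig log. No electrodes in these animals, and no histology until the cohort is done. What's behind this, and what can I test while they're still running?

My best bet is that the mice depend less on that patch of cortex, through extended training or adaptation to repeated silencing. Reduced light is a close second, and I'd check it first because one bad cord could affect every mouse. Falling opsin expression is unlikely at eleven weeks, and a ceiling effect at 82% is unlikely to explain a threefold drop.

Today, measure power through a spare implant if you use them, comparing both cords if possible. Clean the ferrules, replace loose sleeves, inspect any window for clouding and confirm laser timing. Then plot each mouse's effect by session, marking the swap. A shared step points to hardware, while a decline beginning earlier points to biology. If output is low, restore 5 mW and rerun two sessions before changing anything else.

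If the light is fine, interleave harder trials, using weaker cues to bring control performance to 70 to 75%. Recovery would suggest the area still matters when the task is demanding. Next, compare cue-only with whole-trial silencing, ramping off over about 200 ms to limit rebound. A larger effect would suggest the mice can now recover or decide after the cue. Finally, try 5 versus 10 mW. A rescue suggests insufficient coverage, but needs an opsin-negative control because of heating.

By Monday, I'd aim for the hardware checks, the plot and the harder trials. Pool sessions, since 50 laser trials give a standard error of roughly seven points, as large as your remaining effect.

If nothing restores it, run a week without laser and retest. Recovery favors adaptation to silencing, while no recovery leaves training and failed suppression open. Separate those with a terminal acute recording, if your protocol allows, then check expression, damage and placement, especially in mouse five. For the next cohort, silence on 10% of trials and delay the first laser session by five weeks in half the mice, separating training from exposure.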